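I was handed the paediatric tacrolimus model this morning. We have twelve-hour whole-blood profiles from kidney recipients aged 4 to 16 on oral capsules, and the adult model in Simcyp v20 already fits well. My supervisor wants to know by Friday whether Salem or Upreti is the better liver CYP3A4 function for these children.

My first thought is two runs, but what does that switch actually change? Salem brings along a gut that matures from low levels, whereas Upreti brings no gut ontogeny. Only about a fifth of absorbed tacrolimus escapes the intestine, so AUC moves almost inversely with activity there. Default Upreti could come out about twofold high, and I would blame the liver.

So I need six runs. I'll type in the maturing, flat and Upreti gut curves under each liver function, copying the hepatic parameters for the last and leaving CYP3A5 ontogeny alone. Then I'll inspect abundances, Fg and clearance by age to see that the edits took.

For AUC, peak and trough, I'll take FE = predicted/observed and look for a small 10^mean(|log10 FE|), ideally 1.25 or less, with little slope against age. If the winner flips between gut curves, Friday's answer is that these data cannot settle liver maturation.

Upreti in both organs may remove most of the excess. The evidence is slight and labs disagree, so our own profiles must bear it out.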